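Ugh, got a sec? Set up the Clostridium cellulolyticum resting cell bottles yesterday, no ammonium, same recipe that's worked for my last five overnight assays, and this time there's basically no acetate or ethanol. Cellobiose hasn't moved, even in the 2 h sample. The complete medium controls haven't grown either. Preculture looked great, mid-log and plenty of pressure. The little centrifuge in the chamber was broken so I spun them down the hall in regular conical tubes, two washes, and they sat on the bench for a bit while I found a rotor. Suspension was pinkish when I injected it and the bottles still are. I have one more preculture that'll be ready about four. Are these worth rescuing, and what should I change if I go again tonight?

I wouldn't rescue them. This is almost certainly oxygen damage from the spins: ordinary conicals aren't gas-tight, the resazurin is still pink, and even the complete-medium controls failed. Adding reductant now might clear the color, but it won't give you trustworthy rates.

Keep your recipe tonight and change the handling:

- Prepare fresh bottles and reduced wash medium now, and use them only once colorless. If an uninoculated bottle from yesterday is pink too, check the reductant, stoppers and chamber atmosphere.
- Find the rotor first, and put O-ring-sealed centrifuge tubes in the chamber now, uncapped. Plastic releases oxygen for hours, so any already stored inside are best.
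- Fill, balance and seal inside, spin at around 5,000 g for 10 minutes if the tubes allow, and come straight back. Open them only in the chamber.
- Alternatively, spin in Hungate tubes with proper adapters at their rated speed. Either way, do a trial spin with reduced medium before four to check that it stays colorless.

Before harvesting, inoculate fresh medium from that last preculture so you have a backup. If the trial spin turns pink, just passage the culture and wait until you can borrow a centrifuge for the chamber. Otherwise, go ahead with the same controls, and look for cellobiose use and products at 2 h.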